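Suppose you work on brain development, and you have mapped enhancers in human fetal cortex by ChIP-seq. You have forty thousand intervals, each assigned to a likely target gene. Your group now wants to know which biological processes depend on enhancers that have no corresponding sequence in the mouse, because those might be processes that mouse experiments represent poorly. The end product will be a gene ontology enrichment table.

That table can only be as good as the list you feed it. Most people would run liftOver and feed in the failures. But a chain file records what one pipeline managed to align, and however permissively you read it, you cannot extract what it never found. You would be attributing human peculiarities to many enhancers whose sequence the mouse has.

So ask twice. Run liftOver with minMatch set to 0.1. Next, with assemblies matched, take the same intervals to a multispecies alignment that was not derived from those chains, such as Ensembl EPO. Accept any interval with at least one base facing a mouse base. Only enhancers rejected by both go into your enrichment test.

What if both sources map the same percentage? You still need both, just as two students with equal marks may have missed different questions. Your list might halve, although the evidence for that amount is slim, so count the rescues yourself. Check gene order around some of them, since they can be false, and see whether your enriched terms survive a stricter aligned-base cutoff.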